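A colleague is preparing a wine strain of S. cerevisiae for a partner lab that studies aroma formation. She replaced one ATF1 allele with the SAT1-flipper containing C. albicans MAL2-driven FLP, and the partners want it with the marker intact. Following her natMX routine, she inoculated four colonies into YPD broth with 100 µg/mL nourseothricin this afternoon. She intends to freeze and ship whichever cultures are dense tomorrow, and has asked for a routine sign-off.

**Review:** The shipment should be prepared from plates. With this cassette, S. cerevisiae can grow on nourseothricin agar yet do badly in selective broth, so tomorrow's turbidity is no basis for choosing clones. Plain broth is a risky substitute, since leaky FLP expression lets unmarked cells arise even in glucose.

She should return to the original colonies and streak them beside the wine parent on YPD agar with 10 or 75 µg/mL nourseothricin, choosing a dose that cleanly separates them. Her natMX dose cannot be assumed to work. After two to three days at 28–30 °C, she should make 2 × 2 cm selective patches, grow them for a day or two, and scrape them into 15% glycerol for freezing at −80 °C. DNA from the same patches will serve for both junction PCRs and a flanking PCR for excision, allowing for the band from the intact allele. The recipients should revive the stock on selective agar.

This behavior is known qualitatively from W303. Growing a verified clone in both formats will show whether her wine strain shares it.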